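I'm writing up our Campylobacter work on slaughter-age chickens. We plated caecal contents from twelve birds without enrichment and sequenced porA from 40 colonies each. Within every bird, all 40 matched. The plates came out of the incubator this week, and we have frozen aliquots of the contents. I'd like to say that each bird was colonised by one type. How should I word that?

Say that you detected one type among 40 colonies and cannot exclude other abundant types. Picks often miss co-dominant types growing on the same plate, and can all represent a type contributing only about a fifth of direct reads. Picking more will not remove that bias.

To establish composition, scrape all growth from each plate, including confluent areas. Extract DNA from this and from the bead-beaten frozen contents, then deeply sequence porA amplicons from both. Judge abundance from the contents and culturability from the scrapings. Until then, claim neither dominance nor single-type colonisation.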